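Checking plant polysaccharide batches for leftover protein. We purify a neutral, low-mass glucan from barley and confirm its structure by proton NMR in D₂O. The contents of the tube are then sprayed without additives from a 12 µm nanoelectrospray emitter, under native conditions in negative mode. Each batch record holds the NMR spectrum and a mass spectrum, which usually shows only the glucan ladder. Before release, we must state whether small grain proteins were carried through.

Do not release a batch on that spectrum. D₂O can nearly erase negative protein ions while sparing neutral polysaccharides, apparently by spreading the protein signal over many sodium adducts.

1. Dissolve a portion in H₂O at the same concentration and use the same emitter size. This is the essential control, because protein that appears only here was hidden by the solvent.
2. Record both polarities from each emitter without retuning, and repeat. Isotope broadening alone causes a modest loss in either polarity.
3. Divide the strongest protein peak's signal-to-noise in H₂O by that in D₂O. A much larger ratio in negative mode, with extra adducts about 21/z to 22/z apart, indicates suppression.
4. If you must spray D₂O, use roughly 1 µm emitters, ammonium acetate or in-source activation near 100 V, depending on the instrument. These recover part of the signal, whereas desalting alone is insufficient.
5. Confirm purity with an independent protein assay, because components can mask each other in H₂O too.

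Few analytes have been examined for this effect, so spike a portion with a known protein to check that you would detect it.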